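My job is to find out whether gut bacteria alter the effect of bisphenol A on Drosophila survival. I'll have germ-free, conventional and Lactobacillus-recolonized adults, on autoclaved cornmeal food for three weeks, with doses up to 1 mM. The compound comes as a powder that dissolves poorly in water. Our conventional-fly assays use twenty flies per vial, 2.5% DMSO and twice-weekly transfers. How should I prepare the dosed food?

Copying the existing recipe would be easiest, but everything I know about its safety comes from animals with their normal inhabitants. A dose that does little in a lifelike setting can do a lot in a cleaner one. I'm reminded of targocil, which arrests Staphylococcus in broth but, even in great excess, may not stop the bacterium piling up wall polymer in serum. No one has explained that, so it only tells me where to look.

My clean setting is the germ-free fly, and the dose I'm taking for granted is the solvent's. Any deaths it caused would make bisphenol look especially toxic without bacteria. And 2.5% DMSO can in fact kill germ-free adults by itself while conventional ones survive. A solvent-free control would just tell me that I had lost three weeks.

I'll start at 0.25% everywhere, with fresh conventional runs for comparison. The top dose needs a 400 mM stock, at 250 µL per 100 mL of food. If that won't dissolve before filtering, I'll lower the dose. Since even 0.25% isn't proven harmless, I'll pilot it against solvent-free food for the full three weeks, sexes apart. All three microbial conditions, the recolonized flies too, will get their own pair of controls, and any gap within a pair means less DMSO.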